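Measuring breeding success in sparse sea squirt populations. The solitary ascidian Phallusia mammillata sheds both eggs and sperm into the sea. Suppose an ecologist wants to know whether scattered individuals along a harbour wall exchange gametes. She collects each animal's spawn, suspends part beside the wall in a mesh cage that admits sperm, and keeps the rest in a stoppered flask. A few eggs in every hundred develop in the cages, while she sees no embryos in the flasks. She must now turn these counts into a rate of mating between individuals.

Genotype the offspring before attributing any of them to a neighbour. This species is self-fertile, and caged eggs are certain to have met their parent's sperm, whereas outside sperm may never have reached them. Cage minus flask can thus overstate outcrossing by the whole measured amount.

A flask without embryos shows only that none was detected in that sample at that moment. Self-compatibility may vary among animals, and limited observations in coral suggest that selfing can lag by hours. To see whether this holds for an ascidian, score cages and flasks at the usual time and again several hours afterwards.

Rear each parent's embryos separately, and type the larvae, parent and nearby adults at several hundred SNPs. Run a paternity analysis that accepts the mother as a possible father and tolerates genotyping error. Outcrossed larvae carry alleles absent from the mother. Selfed larvae carry only hers and remain heterozygous at about half her heterozygous loci.

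Multiply total fertilisation by the proportion outcrossed. Where genotyping is impossible, give the total as an upper bound and state that selfing could explain all of it.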